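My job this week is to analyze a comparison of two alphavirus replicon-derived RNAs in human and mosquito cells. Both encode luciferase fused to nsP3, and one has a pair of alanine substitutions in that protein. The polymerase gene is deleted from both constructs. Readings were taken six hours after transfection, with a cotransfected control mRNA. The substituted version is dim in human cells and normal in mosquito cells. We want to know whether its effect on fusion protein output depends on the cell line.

I will normalize each reading to the control mRNA, then divide mutant by parent within each line and compare those ratios across independent transfections. If these RNAs could replicate, I would first sequence them from the mosquito cells, because wildtype revertants might have overtaken the mutant and supplied the signal. Here neither has a polymerase, so nothing copies the RNA and no revertant can arise or be enriched. The light comes from the transcripts we delivered. A consistent difference between the ratios supports a cell-dependent effect on protein output.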